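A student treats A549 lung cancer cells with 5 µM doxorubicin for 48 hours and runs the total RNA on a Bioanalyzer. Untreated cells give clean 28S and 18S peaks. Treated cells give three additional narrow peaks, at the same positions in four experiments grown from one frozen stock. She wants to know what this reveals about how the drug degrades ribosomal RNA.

Start from what makes a trace. Fragments of many lengths form a smear, while fragments of a few lengths form peaks. Clean cells dying under chemotherapy typically yield many lengths, spread between 28S and 18S and below 18S. A smear is therefore the expected response.

The trace, however, reflects everything living in the flask. Mycoplasma infection can turn that diffuse response into a few discrete bands while leaving untreated RNA intact. Her controls thus cannot exclude it. Nor can her replicates, which would all inherit it from the stock. Since apoptosis and antiviral responses also give discrete fragments, shape cannot identify the cause.

It follows that she needs independent evidence:

1. Run a Mycoplasma PCR on the cultures actually used. Meanwhile, describe the peaks as possibly due to contamination and infer no mechanism.
2. If it is positive, repeat with clean or cured and retested cells, extracting controls alongside a dose and time series.
3. Compare the patterns. A switch to smearing implicates infection. Only peaks that persist in clean cells justify pursuing specific cleavage.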